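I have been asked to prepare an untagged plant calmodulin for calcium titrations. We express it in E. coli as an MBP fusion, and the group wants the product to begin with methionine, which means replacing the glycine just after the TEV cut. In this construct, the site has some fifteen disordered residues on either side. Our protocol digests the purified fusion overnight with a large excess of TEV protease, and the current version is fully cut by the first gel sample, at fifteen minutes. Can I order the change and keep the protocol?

I should think about when that substitution matters. Methionine at P1′, the residue after the cut, can nearly stop cleavage when the reaction is already slow. That happens inside cells when the site sits against a folded domain, so that even a night of co-expression leaves much of it intact. There I would keep glycine and add a charged spacer.

My site lies in an open stretch of chain, and I am digesting pure protein with excess enzyme. The reaction finishes within a quarter of an hour, and sixteen hours is more than sixty times that long. Even a tenfold slowdown would leave plenty of margin. The in vitro specificity tables apply to these conditions, and they list methionine as tolerated.

I will order the methionine version with no extra spacer and digest it overnight as usual. I will run uncut and cut samples on a gel to confirm that the fusion band disappears, remove the MBP and protease, and check the product's intact mass before handing it over.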